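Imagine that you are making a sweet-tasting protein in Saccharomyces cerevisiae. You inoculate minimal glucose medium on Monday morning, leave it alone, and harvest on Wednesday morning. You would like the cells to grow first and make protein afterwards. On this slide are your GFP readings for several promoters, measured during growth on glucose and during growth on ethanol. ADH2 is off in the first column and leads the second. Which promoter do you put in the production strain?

Yeast that has just run out of glucose is physiologically different from yeast raised on ethanol, so neither column answers your question. In this batch, ADH2 may reach only about a thirtieth of its ethanol level. Instead, follow your reporters through the actual process, measuring glucose and ethanol as you go, and choose one that starts low and is strong during production. For Wednesday's harvest, try SSA1 first, since it peaks near 48 hours. For Tuesday's, try HXT7. The case for SSA1 rests on limited fluorescence data, so confirm it by measuring your protein.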